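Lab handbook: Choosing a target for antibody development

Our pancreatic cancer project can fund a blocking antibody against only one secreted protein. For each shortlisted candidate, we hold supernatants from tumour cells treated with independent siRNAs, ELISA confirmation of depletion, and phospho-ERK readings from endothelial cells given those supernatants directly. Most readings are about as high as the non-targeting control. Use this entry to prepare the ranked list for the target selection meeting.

1. Postpone ranking from the existing readings. Full-strength supernatant may saturate ERK even after an important ligand is mostly gone, so you could discard the best target.
2. Run control supernatant neat, then at 1:5, 1:20, 1:50, 1:100 and beyond if necessary. This locates the point where signalling starts to drop, which varies between cultures.
3. Commit to a dilution just off the plateau and comfortably above baseline. Deciding before replication prevents favouring a candidate. Keep neat supernatant if it is already submaximal.
4. Retest every knockdown and its control at that dilution in warm serum-free medium, replacing all the starvation medium and lysing at 5 minutes. Matched doses and early sampling make the losses comparable.
5. Rank by reproducible loss of signal, noting each knockdown's efficiency. Partial losses count, because several factors feed into ERK.
6. Check the leaders by add-back to the diluted control concentration and by neutralisation or receptor blockade. This guards against off-target silencing effects.
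7. Give the meeting both neat and diluted results. Contribution at one dose does not guarantee that an antibody will work in tumours.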